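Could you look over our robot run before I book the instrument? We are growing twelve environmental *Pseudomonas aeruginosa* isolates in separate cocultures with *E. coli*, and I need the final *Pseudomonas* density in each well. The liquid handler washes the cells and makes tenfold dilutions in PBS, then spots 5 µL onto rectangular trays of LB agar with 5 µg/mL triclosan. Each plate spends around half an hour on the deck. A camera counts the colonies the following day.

Replace the triclosan trays with triclosan-free Vogel–Bonner minimal agar, checking that your *E. coli* is suppressed on it. Half an hour in PBS can stop viable *Pseudomonas* from forming colonies on LB-triclosan. The shortfall varies by isolate and apparently by spot density, so it could scramble your comparison, and no single multiplier repairs it.

If *E. coli* grows through, keep triclosan and fill every wash and dilution reservoir with cool LB broth, working quickly. Either way, run pure isolates through the whole program and confirm that selective counts match plain LB counts.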